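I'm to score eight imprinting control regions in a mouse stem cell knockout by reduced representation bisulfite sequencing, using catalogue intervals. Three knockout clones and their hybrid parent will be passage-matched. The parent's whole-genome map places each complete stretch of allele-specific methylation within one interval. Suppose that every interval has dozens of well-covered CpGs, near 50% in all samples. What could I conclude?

Time in culture is the obvious worry, but the passages are matched.

I am also letting fixed limits choose my evidence, which undercounts whenever real cases fall beyond them. With imprints, a catalogue can split or clip the true region, leaving most of the loss in a gap or flank. I'd normally inspect those places and merge or extend as needed.

That failure requires imprinted CpGs outside the intervals, though. The map of this very parent already puts each whole region inside one, so there is nothing to recover.

I'll use strict overlap and average all CpGs with at least 20 reads in every sample. The supposed result would support retention of normal methylation levels at these eight regions in the knockout.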